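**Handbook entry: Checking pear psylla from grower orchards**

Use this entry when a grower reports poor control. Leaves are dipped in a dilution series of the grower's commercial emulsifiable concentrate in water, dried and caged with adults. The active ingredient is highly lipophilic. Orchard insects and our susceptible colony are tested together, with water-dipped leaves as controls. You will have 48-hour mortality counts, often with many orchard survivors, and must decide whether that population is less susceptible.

1. **Note what went onto the leaves.** Survival can mislead when an unformulated lipophilic compound is applied without surfactant, because dissolving it does not ensure delivery. That situation calls for 0.01% Tween-80 in all doses and controls. Here the material is a commercial concentrate that already contains emulsifying surfactants.
2. **Keep diluting in water as usual.** There is no missing surfactant to supply, and adding Tween would move the test away from the product the grower uses.
3. **Check both sets of controls.** Mortality should be below 10%, since unhealthy insects distort the comparison. Confirm also that the product kills the susceptible colony normally, which shows that the residue is working.
4. **Correct for background deaths.** Use (T − C)/(1 − C), where T and C are the treated and control proportions dead, so that handling losses are not credited to the product.
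5. **Fit and compare the curves.** Report the ratio of orchard LC50 to colony LC50 with its confidence interval. A ratio clearly above one indicates reduced susceptibility.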